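A cell biologist would naturally assume that a response needs TEAD if it vanishes when the regulator YAP is mutated to stop binding TEAD. But the altered surface also supports association with a second partner, SRF. In mammary cells, some responses lost with this mutant actually grow when TEAD is depleted.

In general, a mutation tests everything that depends on the altered part.

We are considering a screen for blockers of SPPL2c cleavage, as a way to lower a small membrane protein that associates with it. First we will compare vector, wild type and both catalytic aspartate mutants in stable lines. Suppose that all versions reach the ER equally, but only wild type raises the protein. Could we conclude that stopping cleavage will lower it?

The cases line up as follows.

| Part | YAP | SPPL2c |
|---|---|---|
| Altered site | Binding surface | Either aspartate |
| Intended loss | TEAD binding | Cleavage |
| Possible extra loss | SRF association | Protection of an uncleaved partner |

We could conclude only that the aspartates matter. Both can be needed for protective binding, so the screen might pursue an irrelevant activity.

Before screening, test a PAL-motif mutant, which leaves the aspartates in place. Require normal expression and localization, with no cleavage of a known substrate, and compare partner binding by co-immunoprecipitation. If the protein stays high, stopping cleavage alone won't lower it. If it falls with every inactive mutant despite preserved binding, the screen's premise is supported.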